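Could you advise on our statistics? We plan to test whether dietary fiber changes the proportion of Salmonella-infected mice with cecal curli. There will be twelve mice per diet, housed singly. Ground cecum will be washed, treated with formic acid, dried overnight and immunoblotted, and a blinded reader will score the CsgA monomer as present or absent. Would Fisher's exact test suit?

Before choosing a test, consider how a mouse gets scored as absent. You are asking one exposure to a solvent to free something from a dense mass, and whatever the solvent fails to penetrate drops out of the count. Some coarse cellulose powders yield too little glucose after the standard acid soak, probably because the acid enters them slowly.

Cecal debris may hinder formic acid similarly. That explanation is unproven, but after one treatment tissue curli can remain entirely in the gel well. Your proportions could run low and conceal a real effect of diet, and more mice would not fix that.

Fisher's test is fine once the preparation changes. Give every pellet three rounds, each with 500 µL of fresh 90% formic acid, an hour at −80°C and a day of lyophilization. Count dimer as well as monomer, and measure bacterial load, since sparse colonization can also give blanks. Transfer the stacking gel and wells. Signal confined there suggests incomplete depolymerization, so give that material more rounds before entering the mouse in your table.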